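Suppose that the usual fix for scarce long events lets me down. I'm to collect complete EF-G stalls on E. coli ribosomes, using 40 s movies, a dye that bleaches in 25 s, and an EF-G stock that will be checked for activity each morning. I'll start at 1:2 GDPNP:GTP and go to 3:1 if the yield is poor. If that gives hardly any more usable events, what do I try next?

Dead protein would be the natural suspect, but the daily assay covers that. I should look instead at pushing a competitor's concentration while keeping a fixed observation window. Where a trapped enzyme gets free by replacing competitor with substrate, extra competitor prolongs each trapping, so more events can begin while fewer of them finish in view.

At 3:1 my stalls should approach twenty seconds. Many would bleach or run past the last frame, and bleaching would make their lifetime look like ten. I might decide that the analog was weak and add still more, losing further endings.

EF-G probably gets out of a GDPNP stall by taking up GTP without leaving the ribosome, which would explain why the ratio raises duration along with frequency. So my next move is to lower the laser power until the dye lasts about three minutes, and film for five. I'll compare GTP alone, 1:9, 1:2 and 3:1 at equal total nucleotide, censor unfinished events, and fit each slow lifetime and fraction separately. Both should climb. Then I'll work at whichever ratio delivers the most complete stalls per movie, even if it is a lower one.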